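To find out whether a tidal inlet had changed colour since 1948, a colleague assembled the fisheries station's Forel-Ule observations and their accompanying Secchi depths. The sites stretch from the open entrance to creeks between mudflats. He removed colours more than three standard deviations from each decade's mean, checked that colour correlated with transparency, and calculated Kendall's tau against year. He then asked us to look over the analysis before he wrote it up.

These checks leave open whether the early crews had the whole scale. Classes 1-11 come from Forel's set and classes 12-21 from Ule's. With only the first aboard, brown creek water would be logged as 11 at most, or left blank. Such values look valid and can still correlate with transparency, yet a clean switch halfway through the record can by itself produce a tau of around 0.5.

He should begin by restoring the outliers, which may include the only correct early readings of brown water. After checking whether the logs numbered Ule's tubes separately, he should set values outside 1-21 to missing.

Next he should plot class frequencies by year, combining sites that shared equipment, and tabulate the annual maximum and the fractions that are blank, exactly 11, and 12 or higher. He should repeat this for Secchi depths of 2 m or less, shifting that provisional limit to where Ule classes are common in known full-scale years.

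The deciding step is to compare each year's observed Ule count with n × p, its number of turbid samples times the proportion of comparable samples reaching 12 in full-scale years. A year with almost none against an expectation of many is probably capped, and no written confirmation is needed. A heap of 11s or extra blanks strengthens that judgement, whereas green blooms could explain turbidity without high classes.

The trend test should start only when Ule classes appear consistently, since a stray early year may reflect occasional use. Capped periods must go in full, as cutting only their turbid rows would leave them unrepresentatively clear. If high classes run throughout, everything stays. If little survives, he should analyse Secchi depth instead, though whole-metre readings may mask change in the creeks.

Lastly, he should compare periods at the same site, season and Secchi depth. A ceiling that disappears everywhere at once while transparency holds steady points to equipment. The approach rests on limited evidence and the bias has not been measured, so he should show the trend both before and after exclusion.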